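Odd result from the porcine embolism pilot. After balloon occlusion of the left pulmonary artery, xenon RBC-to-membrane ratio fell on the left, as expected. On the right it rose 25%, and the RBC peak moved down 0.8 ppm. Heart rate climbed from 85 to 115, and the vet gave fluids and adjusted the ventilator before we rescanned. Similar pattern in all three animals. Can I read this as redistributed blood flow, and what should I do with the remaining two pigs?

Redistribution is the likeliest explanation for the ratio, but you can't yet separate it from the tachycardia and the vet's interventions. The right lung now takes nearly the whole cardiac output, which recruits and distends capillaries. The ratio mainly reflects capillary blood volume relative to tissue, so a 25% rise doesn't mean 25% more flow.

The lower RBC frequency makes me ask whether the vet turned up the oxygen. In pigs, unlike humans, the peak falls as PaO₂ rises, apparently even at full saturation. That relationship is uncertain during occlusion, so check blood gases instead of converting your 0.8 ppm into a pressure. Check that it also moved relative to the membrane peak, to exclude a field shift.

The ventilator is your main confounder, because lower inflation can raise the ratio, and a large oxygen increase could explain both the shift and much of the rise. Fluids can go either way, expanding capillary volume while diluting hemoglobin.

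For the remaining pigs, I'd do the following:

1. Agree on ventilation, a fixed oxygen fraction, maintenance fluids and rescue thresholds with the vet beforehand. Starting on the settings the first three ended up needing should reduce adjustments.
2. Take two baselines to measure repeatability, matching dose volume and breath-hold pressure throughout.
3. Occlude and scan at about five minutes, before any intervention if the pig is stable.
4. Deflate, wait 15 to 20 minutes and rescan with the same support. This is your most useful test, because reversal ties the change to the balloon.
5. With the balloon still down, reproduce the earlier fluid bolus and ventilator change, scanning after each if xenon allows. Allow about 20 minutes after any oxygen change.
6. Record arterial gases, hemoglobin and heart rate at every scan, ideally with cardiac output and mixed venous saturation. Phase-contrast MRI of both pulmonary arteries measures redistribution directly and costs no xenon.

If doses are tight, keep baseline, occlusion and release. If a pig needs rescue, treat it, then compare balloon up and down on the new settings.

Meanwhile, check RBC-to-gas and membrane-to-gas separately in the first three, since a falling membrane signal also raises the ratio. Pull their oxygen settings and any PaO₂ values too. Report those animals as consistent with redistribution during occlusion plus supportive care.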